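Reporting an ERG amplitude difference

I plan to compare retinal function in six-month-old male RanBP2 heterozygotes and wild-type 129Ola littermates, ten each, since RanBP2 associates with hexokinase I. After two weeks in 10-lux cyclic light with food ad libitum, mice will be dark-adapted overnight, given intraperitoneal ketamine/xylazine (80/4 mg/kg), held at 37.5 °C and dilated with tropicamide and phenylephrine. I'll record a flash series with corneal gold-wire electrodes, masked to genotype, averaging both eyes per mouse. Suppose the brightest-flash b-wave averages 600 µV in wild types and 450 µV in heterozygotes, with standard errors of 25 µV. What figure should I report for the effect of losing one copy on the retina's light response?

I start with a difference of 150 µV, or 25%. Its standard error is about 35 µV, so sampling noise is an unlikely explanation.

My main question is whether the anaesthetic could create it. Xylazine suppresses insulin release, and in fed mice glucose can climb from roughly 8 mM to 15–20 mM within a recording session. Retinal responses depend on glucose supply, and a hexokinase partner could plausibly affect systemic glucose handling too.

However, only a difference between genotypes would matter. If doubling glucose raised the b-wave by roughly 20–40%, explaining the whole gap would require heterozygotes to miss nearly the entire rise seen in wild types. A gap of a few millimolar seems more plausible and would shift amplitude by perhaps 5–10%, probably less as transport and glycolysis approach saturation. If heterozygotes clear glucose poorly, their higher levels would tend to hide a deficit. I would match time from injection and take a tail glucose reading after recording, but I don't expect this to explain the result.

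I also note that the brightest flash nearly saturates the b-wave, so it measures maximum response, largely from bipolar cells. Sensitivity and photoreceptor function need the full flash series and the a-wave.

I would report a 25% lower dark-adapted, brightest-flash b-wave in heterozygotes under ketamine/xylazine: 450 versus 600 µV, a difference of 150 µV with a 95% confidence interval of about 75–225 µV. That figure does not establish that the cause lies within the retina or involves hexokinase.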